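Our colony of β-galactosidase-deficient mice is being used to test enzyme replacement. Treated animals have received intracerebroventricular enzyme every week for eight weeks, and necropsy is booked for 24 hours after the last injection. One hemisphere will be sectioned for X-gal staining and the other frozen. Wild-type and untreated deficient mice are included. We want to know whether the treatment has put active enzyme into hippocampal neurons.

The usual approach is to collect the next day, and its flaw is that it can miss neuronal delivery after a single dose. Newly injected enzyme stains mainly around vessels at first and takes about two days to show in hippocampal neurons. These mice, however, have been dosed for eight weeks, so the booked necropsy is appropriate.

To see why, consider what makes up the signal. A section records the surviving activity from every dose that has reached the cells. Each contribution decays by the factor 2^(−t/H), where t is time since uptake and H is intracellular half-life. If each dose delivers activity A, the total is A multiplied by the sum of those factors.

Suppose the final injection contributes nothing yet. The previous one was given eight days before necropsy and, allowing two days for arrival, has spent about six days in neurons. With the fibroblast half-life of about nine days, it contributes roughly 0.6A. The two before it add roughly 0.4A and 0.2A. The neuronal half-life may differ, but on this estimate more than one dose's worth is already present, and an extra day is unnecessary.

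The work therefore proceeds as planned.

1. Collect at 24 hours after the final injection, and stain treated and control sections together.
2. Grade neuronal layers, including CA3, apart from vessels, where fresh enzyme may be prominent.
3. Take the normal pattern from wild types and the background from untreated deficient mice.
4. Read neuronal staining above background as delivery by the course of treatment. If neurons are blank and the controls worked, investigate dosing and uptake, since the earlier injections have had ample time.
5. Blot the frozen hemisphere for mature enzyme, about 20 kDa smaller than the precursor. Its predominance supports lysosomal delivery, while the sections establish which cells are active.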